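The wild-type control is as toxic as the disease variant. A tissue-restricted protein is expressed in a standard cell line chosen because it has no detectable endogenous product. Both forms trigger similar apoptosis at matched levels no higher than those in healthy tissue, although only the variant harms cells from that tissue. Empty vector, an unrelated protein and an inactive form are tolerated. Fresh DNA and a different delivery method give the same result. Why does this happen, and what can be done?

The host cell most likely cannot tolerate the protein's normal activity. The harmless inactive form shows that activity is required, and the other controls exclude delivery, DNA quality and general protein burden. A line that never makes the protein may lack the means to control it, or already get that activity from a paralog, so wild-type toxicity masks the disease effect.

There are four main explanations. Check the first two first:

1. A restraining partner is missing. The native tissue may supply an inhibitor, binding subunit or chaperone that holds the wild type in check and that the variant escapes. Coexpressing it should rescue the wild type preferentially.
2. A paralog already does the same job. Added wild type may push their combined activity to a toxic level, a possibility to test by knockdown.
3. The protein acts in the wrong place. Without its usual compartment or trafficking machinery, it may be activated early or reach inappropriate targets. Restore the targeting factor or use a host with that compartment.
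4. The host has a vulnerability the tissue lacks, such as a sensitive substrate or an inability to clear a reaction product. Remove the target or supply the clearing enzyme.

To distinguish these quickly, compare known partners, paralogs and downstream enzymes in public expression data for the line and the tissue, and stain for the protein in both. Then coexpress the best two or three missing candidates individually, measuring apoptosis at 24 and 48 hours.

If a paralog is abundant, give control or paralog siRNA 24 hours before empty vector, wild type or variant. Normalise to empty vector with the same siRNA, which must stay healthy. If only the variant remains toxic, that supports a toxic gain of function. Verify depletion and repeat with a second siRNA. Confirm by western blot that any rescue is not simply reduced expression.

The most dependable solution is to move to cells from the relevant tissue, where the difference is already known to appear. Primary cells, a line of that lineage or differentiated iPSCs can all serve. If endogenous protein interferes, knock it out and add back each form at matched levels, or knock in the variant. Retain one normal allele when modelling a dominant disease, and keep the inactive form as a control.

If the standard line must be used, an inducible dose series may reveal separation at lower expression, but confirm it in tissue-derived cells. Test any new host with wild type alone before committing to it.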